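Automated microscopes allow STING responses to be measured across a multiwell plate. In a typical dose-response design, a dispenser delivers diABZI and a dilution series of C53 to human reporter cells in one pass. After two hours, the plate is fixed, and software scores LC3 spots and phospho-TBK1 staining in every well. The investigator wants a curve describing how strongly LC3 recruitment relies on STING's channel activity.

Such a curve may instead describe arrested trafficking. Co-dispensed C53 confines STING to pre-Golgi puncta, upstream of the main lipidation sites, yet TBK1 activation persists. Preserved phosphorylation therefore offers no assurance of specificity.

Dispense in two passes. Give agonist first, then C53 once a pilot time course shows maximal STING overlap with Golgin97 but no LC3 spots, often around 60 minutes. Verify confocally that STING traverses the Golgi at each dose. Because evidence for the arrest is inconsistent across laboratories, retain some single-pass wells and examine STING's location there.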